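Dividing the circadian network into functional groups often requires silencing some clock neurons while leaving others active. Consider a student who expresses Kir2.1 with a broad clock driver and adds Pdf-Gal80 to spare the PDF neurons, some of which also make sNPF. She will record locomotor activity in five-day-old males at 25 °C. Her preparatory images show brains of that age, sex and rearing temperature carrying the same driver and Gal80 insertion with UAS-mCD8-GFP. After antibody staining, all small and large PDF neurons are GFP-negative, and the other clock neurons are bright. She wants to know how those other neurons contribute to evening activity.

Pdf-Gal80 is the appropriate line, and the experiment can proceed as designed.

A Gal80 line protects a cell only if it supplies enough repressor for the Gal4 present there. A line named for the cell's defining marker can fall short, in which case one made from a co-expressed gene may do better. For example, CCAP-Gal80 leaves MIP-Gal4 partly active in the ecdysis neurons of abdominal neuromeres 1–4, where Burs-Gal80 or Pburs-Gal80 suppresses it. The warning sign is reporter expression in cells that should be protected.

The student's images already address this possibility. They use her actual driver and Gal80 insertion at the stage she will score, and both classes of PDF neuron lack GFP. The bright neighboring cells show that the stain worked and that the intended targets retain Gal4 activity. She has no reason to seek a line based on sNPF, whose wider expression could also remove some of her targets.

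The procedure is therefore the standard one.

1. Generate males carrying the clock driver, Pdf-Gal80 and UAS-Kir2.1, keeping the insertions and rearing conditions used for imaging.
2. Raise parental controls alongside them, together with males carrying the driver and UAS-Kir2.1 without Gal80.
3. Entrain all groups to the same light-dark cycle, and record them together at 25 °C for several days.
4. Measure the timing and size of each fly's rise in activity before lights-off, and compare the genotypes.

A defect that persists with Pdf-Gal80, and is absent from the parental controls, points to the PDF-negative cells in the driver pattern. A defect that disappears when Pdf-Gal80 is added depends on silencing the PDF neurons. GFP remains an indirect guide to Kir2.1 expression, but these images provide the usual support for that interpretation and should accompany the behavioral data.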